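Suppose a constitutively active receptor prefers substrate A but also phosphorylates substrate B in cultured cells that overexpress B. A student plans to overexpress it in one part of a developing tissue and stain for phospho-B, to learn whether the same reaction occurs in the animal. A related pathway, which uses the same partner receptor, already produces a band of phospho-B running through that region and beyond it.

Question 1. Why is searching for extra staining inadequate, and what should be measured first?

The receptor might remove existing signal, as activated Baboon does to phospho-Mad in the fly larval wing pouch. Baboon may sequester a shared partner there, or its overactive preferred substrate may repress the neighboring pathway. Measure the band inside the expression domain relative to outside, in transgenic and driver-only samples stained together. Include knockdown of the related pathway's receptor to show what loss looks like. A reduced ratio means the transgene inhibits that pathway.

Question 2. With no gain visible, how can the student find out whether the receptor can produce phospho-B?

She should deplete A, both with and without the transgene, since a preferred substrate can restrict phosphorylation of another. Strong staining only in the combination reveals a hidden capacity.

Question 3. What shows that the related pathway is not supplying this new signal?

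She should repeat the combination with that pathway's receptor knocked down. If the staining remains, she should credit it to the transgene.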